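Bare, roughened acrylic can take many bacteria out of suspension, probably because they stick to it. Coated with a light-activated disinfectant, it removes few in darkness. Subtracting the loss on bare plastic therefore makes killing by light look smaller than it is.

A nitric oxide donor left to decay in light and air seems an equally safe blank. In brain sections, however, it can almost eliminate receptor responses, probably through decomposition products. Each reference lacks the intended active ingredient, yet has an effect of its own.

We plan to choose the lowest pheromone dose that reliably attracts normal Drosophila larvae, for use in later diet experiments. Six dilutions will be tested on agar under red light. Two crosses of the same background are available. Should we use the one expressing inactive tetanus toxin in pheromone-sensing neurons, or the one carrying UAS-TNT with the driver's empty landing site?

The first option calibrates an assay on subjects that have received an intervention. Whenever such a stand-in depresses the readout, its effect is built into the calibration. The inactive protein occupies the position of the bare plastic or aged donor, although no common mechanism is implied. If it blunts attraction, effective low doses will seem inadequate. We would then choose too much pheromone, and might miss a peak at low concentration.

Choose the second cross, which has no driver to express either toxin. Larvae making inactive toxin can respond at a level between non-expressing and silenced animals, so their scores may underestimate normal attraction. Run all six dilutions together, with plates as replicates, and calculate preference as time on pheromone minus time on solvent, divided by total time. Select the dose from that curve. Do not try to adjust an inactive-toxin curve instead, because any shortfall must be measured for each driver, stimulus and dose.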